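This entry covers using Cre lines to trace or mutate mouse neurons derived from rhombomeres 5 and 6 (r5/r6). TgHoxa3-Cre and MafB-Cre are both described as r5/r6 drivers, but at E11.5 only MafB-Cre recombines all of r6. Relying on TgHoxa3-Cre can therefore lead you to wrongly exclude these segments. It can also miss a whole population or a lethal phenotype that MafB-Cre reveals. For example, it leaves the Lbx1/Phox2b neurons beside the nucleus ambiguus unlabeled, and they persist when it drives a conditional Lbx1 frameshift mutation. With MafB-Cre, the same mutation leaves no recognizable group and kills pups within about two hours of birth.

These neurons probably escape TgHoxa3-Cre because they arise in caudal r6, although MafB-Cre could instead reach them through recombination just beyond r6 or through later expression. Why the transgene misses part of r6 is unknown.

Use MafB-Cre before excluding an r5/r6 origin or function. If your mutation could affect breathing, examine pups immediately after delivery.

To check coverage, cross both drivers separately to the same reporter and compare embryos when your neurons are specified (E11.5 for the Lbx1/Phox2b, or dB2, class). Stain for an r6/r7 boundary marker such as Hoxb4, and score the fraction of your neurons labeled in each animal.

One way to narrow the origin is to add Egr2-Cre, which marks r3 and r5, and read the three drivers together with a nuclear reporter. Labeling by all three indicates r5, and labeling by both r5/r6 drivers without Egr2-Cre indicates rostral r6. Labeling by MafB-Cre alone suggests caudal r6, but rule out spread into r7 and late Cre expression in your neurons before making that assignment. Disrupting a gene the neurons require with each driver can corroborate it.

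The coverage difference holds in C57BL/6N embryos with a Rosa26 nuclear GFP reporter, and its consequences are established for dB2 neurons. With another reporter, floxed gene, background, stage or lineage, treat TgHoxa3-Cre negatives as incomplete anyway, and map coverage before committing to extensive mutant breeding.

TgHoxa3-Cre is adequate for populations that it demonstrably labels in full. In Lbx1 mutants, both drivers eliminate retrotrapezoid neurons and medial vestibular dB2 neurons. If it is your only line, accept positive results and report negative ones as leaving caudal r6 untested. By default, choose MafB-Cre, and exclude r5/r6 only when your neurons remain unlabeled despite verified full coverage.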